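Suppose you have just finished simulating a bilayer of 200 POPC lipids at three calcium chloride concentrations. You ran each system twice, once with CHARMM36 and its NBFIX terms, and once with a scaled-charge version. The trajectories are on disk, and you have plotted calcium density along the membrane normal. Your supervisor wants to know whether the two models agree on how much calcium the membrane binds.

Those curves can look alike even when binding differs greatly. NBFIX suppresses direct contact with the lipids, but a hydrated ion can still sit at the same depth as a coordinated one. So measure contact itself. In every frame, count the calcium ions within 0.325 nm of any phosphate or ester carbonyl oxygen, each ion once. Average, divide by all 200 lipids, and plot against bulk concentration, which is 55.5 M times the calcium-to-water ratio far from the membrane. On POPC, expect far fewer bound ions with NBFIX.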